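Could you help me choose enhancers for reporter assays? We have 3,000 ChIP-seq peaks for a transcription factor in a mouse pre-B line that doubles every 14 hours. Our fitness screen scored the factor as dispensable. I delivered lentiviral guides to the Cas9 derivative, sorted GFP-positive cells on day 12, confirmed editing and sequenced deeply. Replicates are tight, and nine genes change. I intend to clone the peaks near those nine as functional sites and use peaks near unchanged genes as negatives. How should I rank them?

Get an earlier expression profile before you clone anything. Both your positives and your negatives depend on the day 12 list, which may omit most targets. In a rapidly dividing pool, a strong response at days 3–5 can disappear by about day 7. GFP-positive cells that retain function may outgrow the nulls, or the nulls may compensate. Neither your screen nor your data quality excludes this.

1. **Find the window.** Transduce again and collect on days 2, 3, 4, 5 and 7, with matched controls each day. If you can afford only one harvest, take day 4. An essential factor would call for day 2.
2. **Follow the cells.** At each harvest, measure frameshifts, protein and the GFP-positive fraction relative to a parallel culture without Cas9. A signature that weakens as frameshifts decline suggests selection. One that weakens while the protein stays absent suggests compensation.
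3. **Allow for dilution.** With a null fraction f and a true fold change r, you observe about 1 − f + fr. If 40% of cells are null, a fourfold decrease reads as a 30% drop. Use three separate guides, eight replicates of a few hundred sorted cells, and both non-targeting and safe-locus cutting controls.
4. **Rebuild the list.** Take the earliest reproducible signature, before cells drop out, at FDR below 0.1 and absolute log2 fold change above 0.2. Check that fold changes correlate across guides, adjacent days and a second experiment.
5. **Rank the peaks.** Favour strong peaks near consistent early responders. Draw provisional negatives from peaks near well-expressed genes that stay flat throughout. Early responders can still be indirect, so test each reporter with its binding site intact and mutated.

Fading has not appeared consistently across labs, and your time course will check whether it happens here. Until then, treat the peaks near unchanged genes as unclassified.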